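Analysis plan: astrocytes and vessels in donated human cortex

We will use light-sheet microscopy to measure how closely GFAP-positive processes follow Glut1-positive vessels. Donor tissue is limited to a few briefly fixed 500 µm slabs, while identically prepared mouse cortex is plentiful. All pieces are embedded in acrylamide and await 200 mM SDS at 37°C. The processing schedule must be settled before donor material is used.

Although light-sheet imaging rewards transparency, staining depth will determine our SDS exposure. Labeling generally peaks within one to two days and becomes shallower by three, probably from epitope damage. A beautifully clear slab could thus contain a poorly labeled core.

Because support for these timings is limited and varies between groups, we will calibrate locally. Slabs from three mice will each be assigned 24, 48 or 72 hours of clearing, followed by identical washing, a 20-hour stain and fixed acquisition settings. Fields will lie at matched distances from the illuminated edge.

For each antibody, we will segment every plane and compute S(z) = mean intensity inside the mask − mean intensity outside it. The primary endpoint is the depth z at which S falls to half its maximum. Peak S will be reported alongside, because a damaged target depletes less antibody and may yield a dim but deceptively flat profile.

We will adopt the exposure giving deep, bright labeling without substantially compromising either marker, or process them separately if they conflict. One human slab will then be used to confirm specificity and central labeling.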